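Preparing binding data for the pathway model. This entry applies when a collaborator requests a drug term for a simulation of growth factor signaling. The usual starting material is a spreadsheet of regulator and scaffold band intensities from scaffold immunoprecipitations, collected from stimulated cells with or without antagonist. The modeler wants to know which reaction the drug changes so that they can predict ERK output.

Entering a stronger drug band as higher affinity can put the drug on the wrong reaction and predict a false rise in resting complex. CGS9343B, for example, preserves calmodulin on KSR1 by preventing EGF-triggered release, leaving baseline binding alone.

1. Obtain a stimulus-only time course in binding-compatible buffer, because the model must first specify whether stimulation assembles or dismantles the complex.
2. Require resting and stimulated samples for both treatments, in three independent runs, to separate baseline effects from altered responses. Do not assume lysates re-equilibrate, since cellular differences can survive processing.
3. Calculate regulator/scaffold, with resting vehicle at 1, to correct for recovery. Subtract resting from stimulated.
4. Assign the drug to stimulus-dependent release if baselines match and the change moves from about −1 toward 0. First exclude receptor inhibition, toxicity and altered abundance, which could mimic this.
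5. Fit membrane and cytoplasmic ERK to separate measurements, because more complex can accompany less signaling.
6. Mark the term provisional until tested with an unrelated inhibitor and endogenous scaffold, because the precedent is narrow.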